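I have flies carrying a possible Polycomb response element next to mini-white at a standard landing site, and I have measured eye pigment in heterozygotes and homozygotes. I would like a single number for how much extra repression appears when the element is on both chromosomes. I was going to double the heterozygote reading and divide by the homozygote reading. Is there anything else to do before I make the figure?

Yes, replace that assumed factor of two with a measured one. Mini-white itself can increase far beyond twofold at some sites, where your calculation would understate silencing or miss it entirely.

Obtain the otherwise identical empty reporter at your landing site, and assay both zygosities of both lines in flies of one age and sex. Plot (test heterozygote / test homozygote) divided by (empty heterozygote / empty homozygote), with uncertainty from all four readings. Anything clearly exceeding 1 indicates pairing-sensitive silencing. Until you have that control, show only the pigment values.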